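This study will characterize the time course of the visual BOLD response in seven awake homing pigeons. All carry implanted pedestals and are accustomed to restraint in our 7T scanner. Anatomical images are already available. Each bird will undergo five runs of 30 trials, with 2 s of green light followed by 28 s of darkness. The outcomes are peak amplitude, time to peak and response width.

Because habituated pigeons doze during passive viewing, and excluding those trials could leave too few, every light will include 1 s of access to about 0.2 ml of water. No response will be required. Subject to ethical approval, water will be withheld overnight and returned after scanning. Pedestal fixation makes head movement from drinking negligible.

A piezoelectric jaw sensor, with a reference sensor subtracted, will document drinking. Pauses will prompt checks for sleep or satiety.

We will acquire single-shot fast spin-echo images every 2 s, saturating the eyes and masking them before realignment. Run one will only locate the entopallium, a primary visual region. Later trials will be detrended, scaled to their preceding 2 s, averaged, and fitted with the light boxcar convolved with A[g(t; α1, β1) − c·g(t; α2, β2)], where g is a gamma density with shape α and rate β. Starting values will be α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, with pilot data bounding the undershoot.

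We expect a peak of roughly 1% near 5 s, although prior evidence is limited. All outcomes will describe light and water combined, which regression cannot separate.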